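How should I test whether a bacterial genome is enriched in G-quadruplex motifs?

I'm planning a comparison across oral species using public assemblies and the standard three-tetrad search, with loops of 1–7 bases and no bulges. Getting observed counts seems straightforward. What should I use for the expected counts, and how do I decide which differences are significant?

Use two expectations, one genome-wide and one local. With oral bacteria, the local comparison eliminates around four out of every five enrichment calls that the genome-wide one produces. Relying on the latter alone risks announcing an excess that neighbourhood composition already covers.

For the genome-wide value, shuffle each contig while retaining its dinucleotide counts. For the local value, a reasonable approach is to do likewise inside consecutive 1-kb blocks. Average motif counts over 10–50 randomizations to start, keeping the search settings fixed. Skip the shortcut length × (GC/2)^12, which runs too low in GC-poor genomes and too high in GC-rich ones.

For each null, calculate the Poisson probability of a count at least as large as yours, then adjust across genomes by Benjamini–Hochberg. Publish both results, and identify repeated motif sequences wherever either is significant.

An excess that disappears locally isn't thereby shown to be random, and whether it reflects diffuse G-rich stretches or repeats and clusters remains open. Describe it as shared with nearby sequence. Where both tests pass, report enrichment without inferring selection.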